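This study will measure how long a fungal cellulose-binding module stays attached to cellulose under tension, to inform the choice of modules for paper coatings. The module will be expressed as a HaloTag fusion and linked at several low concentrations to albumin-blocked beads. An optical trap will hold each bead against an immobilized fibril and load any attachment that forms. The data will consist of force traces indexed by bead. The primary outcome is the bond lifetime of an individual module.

**Controls.** Every preparation will include beads lacking only the HaloTag ligand, exposed to the complete fusion and processed identically. Despite blocking and covalent coupling, beads can give a solitary event, probably when adsorbed protein is torn away. Accepting every binder would overstate activity and could bias lifetimes downward. Support for this is qualitative and comes from an actin-binding protein, so these controls will establish its relevance here.

**Classification.** An active bead must show at least two distinct loaded attachments. Beads with one will be tabulated separately, retained in the denominator and omitted from lifetime fits. If controls qualify more than rarely, washing or the threshold will be increased. This rule will not apply if pulling permanently alters the module or rebinding is unobservably slow.

**Observation.** Verified fibril contact will last 6/k, where k is the event rate on repeating beads.

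**Lifetimes.** At an active fraction near 0.1, tens of events will be recorded per active bead. Beads showing multistep release will remain active but supply no lifetimes. Their share will be compared with the roughly 5% predicted to carry several molecules.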